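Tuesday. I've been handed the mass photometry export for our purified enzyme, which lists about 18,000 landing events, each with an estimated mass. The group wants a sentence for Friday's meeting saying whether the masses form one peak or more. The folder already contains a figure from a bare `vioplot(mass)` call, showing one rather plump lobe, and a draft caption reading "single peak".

What could that lobe be hiding? Two similarly abundant species about 2.5 within-species standard deviations apart could look just like this, since default `vioplot` can smooth over a shallow valley whatever instrument supplied the numbers. My event count is no safeguard, and calculating a textbook bandwidth won't tell me what the package actually did. I'll feed the unrounded masses to `diptest::dip.test`, then view them with `DataVisualizations::MDplot` and a fine histogram. A small p-value means the caption goes. If everything comes back quiet, I'll change it to "no evidence of multimodality".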